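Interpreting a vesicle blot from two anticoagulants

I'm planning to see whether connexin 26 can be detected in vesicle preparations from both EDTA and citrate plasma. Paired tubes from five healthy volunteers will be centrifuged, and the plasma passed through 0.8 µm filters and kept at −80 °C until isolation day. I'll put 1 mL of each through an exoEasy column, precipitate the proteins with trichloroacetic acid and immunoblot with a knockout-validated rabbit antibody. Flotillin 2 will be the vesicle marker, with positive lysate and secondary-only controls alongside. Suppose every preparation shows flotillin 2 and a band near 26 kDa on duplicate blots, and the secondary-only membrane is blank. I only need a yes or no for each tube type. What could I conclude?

Let's start with what else could sit near 26 kDa. Plasma preparations carry immunoglobulin light chains, which run at about 25 kDa, so we might worry that the secondary antibody is seeing them. At a matched exposure, our blank secondary-only membrane rules that out. The primary could still bind an unrelated plasma protein, but knockout validation and a matching lysate band make that the less likely reading.

Next we have the freeze and thaw, which can rupture some vesicles and reduce recovery. To change a yes or no answer, it would have to push connexin 26 below detection, and we have a band in every preparation. Freezing could also fragment leftover platelets, but we centrifuged and filtered beforehand, which removes nearly all of them.

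So we can conclude yes for EDTA and yes for citrate: connexin 26 is detectable in these preparations from all five volunteers, with flotillin 2 supporting the recovery of vesicle material. Since exoEasy also collects some other plasma components, we should word this as detection in vesicle preparations, which is exactly what we set out to test.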